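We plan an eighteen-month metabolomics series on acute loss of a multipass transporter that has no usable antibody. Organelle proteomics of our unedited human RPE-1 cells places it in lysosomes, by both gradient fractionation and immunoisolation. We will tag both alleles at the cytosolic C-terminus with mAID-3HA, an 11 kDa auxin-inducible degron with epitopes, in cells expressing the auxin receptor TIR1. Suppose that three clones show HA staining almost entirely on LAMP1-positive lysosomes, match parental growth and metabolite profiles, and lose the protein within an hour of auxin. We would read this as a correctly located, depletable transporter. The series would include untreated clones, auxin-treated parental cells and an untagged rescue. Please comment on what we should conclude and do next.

Let's ask whether a spoiled transporter could give us this same reassuring picture. A C-terminal tag can mask a sorting signal or disturb folding, and damaged membrane proteins often end up in lysosomes for disposal. HA on LAMP1-positive compartments would therefore prove little alone. But you have already placed the untagged protein there, in unedited cells, by two different separations. The tag is reporting the address we independently expected.

Could it be at the right organelle but inside it, awaiting destruction? Then the degron would be hidden from TIR1 and the cytosolic ubiquitin machinery, and auxin should not clear it within an hour. The rapid loss argues that it sits in the limiting membrane with its tail facing the cytosol, as it should.

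I also wonder about losing the epitope while keeping the transporter. Routine clipping of the tag fits poorly with staining that stays on lysosomes until auxin arrives. Removal of just the tail after auxin is conceivable, but ubiquitinated membrane proteins are generally extracted or sorted for destruction, and nothing here points to an exception.

What about a protein that is properly placed but inactive? Both alleles are tagged, so no wild-type copy is covering for it, and three clones match parental metabolite profiles as well as growth. That argues against a consequential defect, or serious degradation without auxin. Compensation could still conceal one, so transport activity is supported without being proved. However, an already inactive transporter would give no rescuable change on depletion, and your planned comparisons would show that absence in the first runs. It would not hand you a false metabolic signature.

Finally, auxin can shift metabolites itself, which the treated parental cells will reveal. Untreated clones cover the effects of editing and clonal history, while the untagged rescue separates loss of this transporter from other consequences of activating TIR1.

So none of these alternatives gives me a reason to hold back. I'm fairly confident you have a correctly located, rapidly depletable transporter, and I would start the series as you have designed it.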